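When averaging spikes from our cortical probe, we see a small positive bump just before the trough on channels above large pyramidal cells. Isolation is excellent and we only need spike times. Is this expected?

Yes, that is expected. As the spike starts near the soma, sodium current flows inward there, and the return current leaves through the apical dendrite, largely as capacitive current. Sites beside the dendrite see this as a brief positive bump, followed by a trough as the spike propagates back toward them. Large pyramidal cells show it especially well because their apical dendrites are thick and aligned with the probe.

With excellent isolation, it needs no correction. For spike times, the usual settings will do:

- Take the time from the trough on the largest channel, or use your sorter's times. The trough can arrive slightly later on the upper channels, so keep the reference consistent.
- If you use simple thresholding, detect negative crossings with a dead time of about 1 ms, so that the bump and trough aren't counted separately.
- If a second cluster appears just above a large cell, check their cross-correlogram. A very sharp peak within a fraction of a millisecond of zero suggests the same spike was detected twice, and you can drop the duplicate.

Zero-phase high-pass filtering can also add a small bump before the trough, but that one scales with trough size and is largest on the main channel. Yours appearing above the soma fits the dendritic explanation, so go ahead and use the spike times as they are.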